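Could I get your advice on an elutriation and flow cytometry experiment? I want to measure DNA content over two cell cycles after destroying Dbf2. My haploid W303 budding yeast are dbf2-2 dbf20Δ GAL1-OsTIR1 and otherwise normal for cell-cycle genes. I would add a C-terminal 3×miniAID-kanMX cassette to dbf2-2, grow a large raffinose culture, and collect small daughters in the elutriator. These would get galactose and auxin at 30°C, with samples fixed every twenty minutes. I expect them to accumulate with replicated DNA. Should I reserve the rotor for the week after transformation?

Hold the reservation, because the strain needs another allele first. In W303 dbf2-2 dbf20Δ cells, C-terminal miniAID on Dbf2-2 is lethal before any galactose or auxin is added, so you would have no culture to elutriate. The cells die mainly because they free too little of the phosphatase Cdc14 from the nucleolus. Cutting the tag to one repeat does not save them.

1. Introduce CDC14-TAB6-1 into your parent. This dominant allele relaxes the anchoring of Cdc14 and lets the tagged cells grow efficiently. The three-repeat strain still ceases to proliferate when given galactose and auxin.
2. Transform that parent with your cassette and select on G418 at 25°C. Sequence to verify the tag, the dbf2-2 mutation and CDC14-TAB6-1.
3. Spot candidates beside their untagged parent at 30°C. Use glucose plates and 2% raffinose plus 1% galactose plates, each with and without 0.1–0.25 mM indoleacetic acid. Accept clones that fail only with galactose and auxin together, provided the parent grows on that plate.
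4. Follow Dbf2-2 by western blot in your intended liquid medium. A growth block does not show that all the protein has gone, and you need to know when it disappears relative to the first mitosis.
5. Elutriate both the tagged strain and its untagged CDC14-TAB6-1 parent. Give both galactose, then split each into auxin and solvent cultures. Every control needs the allele, or its effects on Cdc14 will be confused with those of depletion.
6. Score buds and nuclei alongside the cytometry. Induced cells of this strain can still leave mitosis and rebud, so do not assume a uniform arrest with replicated DNA.

If what you need is a late-mitotic arrest, heat untagged dbf2-2 cells that lack CDC14-TAB6-1 as a separate experiment. For the depletion time course, start the cross now and book the rotor once the spots and blot pass.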